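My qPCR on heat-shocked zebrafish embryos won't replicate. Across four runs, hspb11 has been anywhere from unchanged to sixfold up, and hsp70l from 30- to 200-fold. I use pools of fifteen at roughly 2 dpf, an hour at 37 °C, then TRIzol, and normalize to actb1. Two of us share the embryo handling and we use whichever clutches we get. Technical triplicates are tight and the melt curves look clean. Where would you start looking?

I'd start with the heat shock and the time from heat to TRIzol, especially with two people handling embryos. Tight triplicates and clean melts point upstream of the qPCR plate. First, sort your four runs by operator, embryo age, tricaine use and raw Ct, checking whether the shocked samples or the controls are moving.

These are my suspects, in order:

- Heating and recovery may differ. A dish in an air incubator can take much of the hour to reach 37 °C, and transcript levels change quickly afterward. Transfer embryos into 1 mL of preheated E3 in tubes in a water bath, check a dummy tube with a thermometer, and lyse within two minutes of removal.

- Stage and clutch may shift the response. Roughly 2 dpf can span many hours, so collect eggs within a 30-minute window, shock at 48 hpf, and always use sibling controls.

- Handling may alter both baseline and induced hspb11. Mild heat appears to induce the hspb11 reporter by increasing muscle activity, so tricaine during the hour can abolish its response. The endogenous transcript may behave differently, so if either of you anesthetizes, compare shocked and control pools with and without tricaine. Otherwise, keep embryos awake until collection, agree on dechorionation, and give controls the same transfers at 28.5 °C.

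- The calculation may exaggerate the spread. Baseline hsp70l is so low that a shift of under three cycles in the controls would explain your entire range. Compare the shocked samples' delta Ct values directly. If actb1 moves by more than about a cycle at equal RNA input, check RNA quality and add eef1a1l1 and rpl13a as references.

The quickest test is for both of you to process shocked and control pools from the same three clutches on one day, with one person doing all twelve extractions and reverse transcriptions. Differences that follow the person implicate handling, while those that follow the clutch are biological. Include DNase treatment and no-RT controls, since genomic DNA can distort a low baseline.

If hsp70l settles but hspb11 doesn't, sample after zero, one, two and four hours of recovery, as you may be catching it while it is still rising.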